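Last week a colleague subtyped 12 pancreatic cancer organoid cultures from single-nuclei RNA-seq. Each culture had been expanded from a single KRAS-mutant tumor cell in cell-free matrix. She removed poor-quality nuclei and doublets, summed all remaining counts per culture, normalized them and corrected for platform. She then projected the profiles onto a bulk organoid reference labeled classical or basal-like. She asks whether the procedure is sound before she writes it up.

A hasty sum of all nuclei would mislabel a tumor if fibroblasts, immune cells or normal pancreas pulled it toward references rich in those cells. That is why surgical tissue calls for a neoplastic-only profile. These cultures, however, each descend from one tumor cell in cell-free matrix, so her totals already represent neoplastic cells alone. The procedure is sound, and she should proceed without further filtering. Since agreement between nuclear and bulk profiles varies among labs, she should make the usual check against subtype markers and any matched bulk RNA.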